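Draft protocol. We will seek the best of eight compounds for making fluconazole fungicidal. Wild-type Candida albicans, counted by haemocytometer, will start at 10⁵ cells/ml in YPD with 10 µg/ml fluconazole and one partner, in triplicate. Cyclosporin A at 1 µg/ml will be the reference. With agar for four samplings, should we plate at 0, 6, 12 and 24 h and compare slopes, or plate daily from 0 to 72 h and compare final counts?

Comments. Uneven inocula are the usual worry with either design, but counting the cells beforehand takes care of that.

The larger issue is that the first design lets the opening hours of a treatment speak for its lasting effect. Living systems often respond less as exposure goes on, probably because they adapt. In zebrafish larvae kept in a kinase inhibitor, for instance, phosphorylation of the enzyme's target falls and can then return to normal, even with fresh drug daily.

Here the quantity that may come back is the viable count, so slopes could promote a compound whose effect is temporary. The fish cannot tell us which one, but your reference is a known example. Fluconazole plus cyclosporin A can look strong at 24 h and be proliferating by 72 h, for reasons not established. Brefeldin A ties it early, yet holds counts at the detection limit. Take the second design.

1. Sample at 0, 24, 48 and 72 h, including flasks that look clear.
2. Plate washed cells on drug-free agar, using a wide dilution series and 100 µl undiluted, which detects 10 colony-forming units (CFU) per ml.
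3. Rank by log₁₀ CFU at 0 h minus log₁₀ CFU at 72 h, taking three logs as fungicidal.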